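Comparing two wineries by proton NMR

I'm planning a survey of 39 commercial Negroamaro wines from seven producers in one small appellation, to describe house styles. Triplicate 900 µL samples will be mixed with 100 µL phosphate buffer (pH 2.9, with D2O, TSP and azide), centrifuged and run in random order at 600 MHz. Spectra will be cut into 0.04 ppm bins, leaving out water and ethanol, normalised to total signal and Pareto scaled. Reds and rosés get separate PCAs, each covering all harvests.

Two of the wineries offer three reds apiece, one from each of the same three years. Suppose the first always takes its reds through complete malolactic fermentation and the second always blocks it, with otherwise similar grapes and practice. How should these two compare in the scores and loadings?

Fixed-width binning with total-signal normalisation grew up largely around biofluids such as urine. It assumes that peaks stay in their bins and that no dominant, variable component controls the total. Wine tests the first assumption because its own acids resist a small addition of buffer, and malolactic fermentation typically raises pH by roughly 0.1–0.3 units. Acid resonances may therefore move by a few hundredths of a ppm and cross bin edges. This can split a loading between neighbours, but it cannot plausibly hide the near disappearance of malate and a severalfold rise in lactate.

The second assumption is reasonably met once ethanol is excluded. Glycerol and any residual sugar weigh heavily in the total, but similar grapes and practice should keep them comparable. Converting roughly 1–3 g/L of malic acid changes the relevant bins far more than it changes that total. The lactate methyl doublet also lies clear of the ethanol triplet at 1.18 ppm, provided the excluded region stops near 1.30 ppm.

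Vintage could imitate a producer effect if the wineries contributed different years, but here both contribute the same three. Harvest will spread each trio and alter the starting malate. To erase the contrast, a season would have to leave almost no malate to convert, so a hot year is more likely just to narrow the gap.

The two wineries should therefore separate in the red-wine scores. The first should lie towards the lactate loadings, near 1.35–1.40 and 4.2–4.4 ppm, and the second towards the opposing malate loadings, near 2.7–2.9 and 4.4–4.5 ppm. Lower citrate and slightly higher acetate may accompany the first. Pareto scaling should keep these strong signals prominent, although the other producers' wines will help determine whether the contrast falls on PC1 or a later component. It can fairly be read as a difference in house style.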